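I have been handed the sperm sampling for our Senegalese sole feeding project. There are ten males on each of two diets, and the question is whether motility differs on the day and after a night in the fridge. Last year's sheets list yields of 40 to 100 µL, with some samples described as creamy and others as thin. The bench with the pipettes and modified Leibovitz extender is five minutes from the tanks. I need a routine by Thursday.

That walk bothers me. I cannot realistically strip sole without getting urine, which seems to set sperm off by shifting osmolality and pH. If I carry neat milt to the bench, I will partly be comparing damage done on the way. Keeping only creamy samples would waste sperm without guaranteeing clean ones.

So the extender has to be waiting inside the syringe. I will load 160 µL, four times the low yield, right at the tip. After gently massaging the testes and pressing towards the pore, I will pull each drop into it as it emerges, thin ones too, and mix gently.

The arithmetic can wait until then. A reading of 220 µL would mean 60 µL of milt, which needs 240 µL of extender altogether, so I would add 80 µL. The tubes can then travel over ice and go to 4°C.

I will take three readings per sample, each 30 seconds after seawater activation, on both days. Some samples will probably stop overnight, so for each diet I will report the proportion still motile and the motility among those.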